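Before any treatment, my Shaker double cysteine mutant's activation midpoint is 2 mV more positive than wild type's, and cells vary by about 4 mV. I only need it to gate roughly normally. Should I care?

No. A 2 mV shift is within your cell-to-cell scatter and about the size of ordinary electrode drift. Even if it proved real, it would count as roughly normal gating.

Provided the slope and kinetics also look similar to wild type, go ahead, and measure treatment effects against each cell's own baseline.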